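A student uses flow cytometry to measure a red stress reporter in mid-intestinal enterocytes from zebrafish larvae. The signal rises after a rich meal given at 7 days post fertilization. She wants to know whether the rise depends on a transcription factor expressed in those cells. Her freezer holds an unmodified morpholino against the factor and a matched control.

**1. How should she deliver the oligos?**

She should bathe separate sibling groups in each at 20 µM, starting on day 6, for 24 hours and then throughout feeding. An egg injection would have largely worn off.

**2. Won't they be stuck in endosomes without a carrier?**

Not entirely. Specialized mid-intestinal enterocytes pinocytose luminal fluid, and enough morpholino gets through for useful, partial knockdown.

**3. Which cells should she analyse?**

She should gate on those enterocytes, identified with fluorescein-tagged oligo, because other cells dilute the effect. Evidence is limited, so she should verify knockdown in sorted cells.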